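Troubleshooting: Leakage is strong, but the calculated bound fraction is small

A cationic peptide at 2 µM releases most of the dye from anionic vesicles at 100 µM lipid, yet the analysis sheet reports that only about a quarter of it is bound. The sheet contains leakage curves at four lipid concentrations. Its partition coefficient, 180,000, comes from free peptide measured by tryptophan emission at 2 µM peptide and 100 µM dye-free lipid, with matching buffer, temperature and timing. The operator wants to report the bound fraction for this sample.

Keep the result. A calculated bound fraction is doubtful when its coefficient was inferred from leakage, which can overstate binding, or borrowed from other concentrations, where partitioning may differ. This coefficient came from measuring free peptide under the very conditions being reported, so neither concern applies.

Use the ordinary expression, bound fraction = L/(L + W/K), with lipid concentration L, partition coefficient K and water concentration W = 55.3 M. Here it gives 100/(100 + 307), or about 25%. Strong leakage does not require most of the peptide to bind. Report the value with its conditions.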